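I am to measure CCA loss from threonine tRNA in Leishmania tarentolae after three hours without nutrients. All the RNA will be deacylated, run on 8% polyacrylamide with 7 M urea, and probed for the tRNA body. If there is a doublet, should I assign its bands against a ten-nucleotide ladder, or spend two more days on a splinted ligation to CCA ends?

An attached amino acid is the usual worry with tRNA doublets, but deacylation disposes of that.

What remains is that a ladder equates distance with length, and I am comparing structured molecules of nearly equal size. Hairpins that withstand the denaturant might change mobility more than a few residues do. If that reverses my bands, 20% trimming would be recorded as 80%.

In starved Trypanosoma brucei, tailless threonine tRNA does run above the intact form on this gel, possibly through altered folding. For Leishmania that is only grounds for suspicion, and I can't assume either order.

I'll take the ligation, because it identifies bands by their 3′ ends. I'll use a splint that requires the complete CCA, and run reactions with and without ligase side by side. Whichever band shifts should be the intact one. Before calculating a fraction, I'll check that the other band tracks starvation and refeeding, and rises with tailless reads in sequencing.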